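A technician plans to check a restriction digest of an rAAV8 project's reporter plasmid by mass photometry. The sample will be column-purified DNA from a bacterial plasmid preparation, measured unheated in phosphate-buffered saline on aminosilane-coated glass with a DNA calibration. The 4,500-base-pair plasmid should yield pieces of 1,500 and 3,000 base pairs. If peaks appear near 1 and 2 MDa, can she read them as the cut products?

Begin with how a count is made. The instrument compares successive images of the glass. An arriving particle changes the scattered light in proportion to its mass and is recorded as +m. A departing particle reverses that change and is recorded as −m. With A arrivals and D departures in mirrored windows, D/(A + D) therefore measures how much of the traffic is leaving.

For unheated, full rAAV8 capsids in this buffer on bare glass, that fraction is around 0.4, and a two-sided spread below 2 MDa accompanies it even when ultracentrifugation finds no fragments. This is why light counts from those samples need independent confirmation.

That spread requires capsids, however, and a bacterial plasmid preparation contains none. The technician's DNA adsorbs to the positively charged coating, so the ordinary conversion applies.

At about 650 Da per base pair, 1,500 base pairs weigh roughly 1 MDa, 3,000 weigh roughly 2 MDa, and the whole plasmid weighs roughly 2.9 MDa. She should assign the two lighter peaks to the cut products and proceed with her cloning.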